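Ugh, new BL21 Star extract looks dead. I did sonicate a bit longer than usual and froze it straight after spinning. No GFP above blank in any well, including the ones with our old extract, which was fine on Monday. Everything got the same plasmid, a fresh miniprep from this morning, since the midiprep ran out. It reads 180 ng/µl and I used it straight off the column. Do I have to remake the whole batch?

No, don't remake it yet. Your old extract failed too, so the main suspect is the fresh miniprep, and the new extract hasn't had a fair test. Minipreps often carry over RNase A, salt or ethanol, which can kill expression even when the concentration looks good.

1. Clean up the plasmid with a PCR purification column, add a dry spin to remove ethanol, and elute in nuclease-free water. Phenol-chloroform extraction and ethanol precipitation, or a new midiprep, is the fallback.
2. Test both extracts with the cleaned DNA, the untreated miniprep and a plasmid known to work, plus no-DNA blanks. Borrow some, or rinse the old midiprep tube with a few microliters of water. Murine RNase inhibitor in an extra miniprep well will implicate RNase if it restores the signal.
3. If only the known good DNA works, check the miniprep by digest or sequencing in case it's the wrong plasmid or degraded.
4. If nothing works, use fresh premix aliquots in case something was left out, and check the reader with an old GFP sample.

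Only if the old extract works and the new one fails with the same DNA should you blame the longer sonication. Even then, try a magnesium titration before remaking it. Freezing straight after the spin is fine for T7 expression in BL21 Star at normal sonication energy. If you went to around double, a runoff (an hour at 37°C and a second spin) can recover some activity. It may not work as well after freezing, so try one aliquot first.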